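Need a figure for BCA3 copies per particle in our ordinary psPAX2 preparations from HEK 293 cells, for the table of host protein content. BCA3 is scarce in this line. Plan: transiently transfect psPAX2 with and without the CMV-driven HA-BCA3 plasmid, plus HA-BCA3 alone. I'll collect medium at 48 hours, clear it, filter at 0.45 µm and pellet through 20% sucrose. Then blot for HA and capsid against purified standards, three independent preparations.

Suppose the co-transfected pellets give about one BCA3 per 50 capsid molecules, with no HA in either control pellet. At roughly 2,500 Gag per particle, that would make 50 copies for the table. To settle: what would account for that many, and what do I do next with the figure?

The arithmetic gives 50, but I need to ask which particles it describes. CMV-driven BCA3 could plausibly reach micromolar levels, roughly a hundredfold or more above a scarce endogenous protein.

Could simple trapping explain it? A particle interior about 100 nm across holds roughly 5 × 10⁻¹⁹ litres, so 1–10 µM supplies only 0.3–3 copies. Fifty requires about 160 µM, suggesting enrichment through association with Gag, RNA, membrane or another packaged protein. Yet binding also depends on supply. Ordinary cells would match that loading only if scarce BCA3 already saturated the sites, and thousands of budding particles could exhaust a small endogenous pool.

I also consider contaminating vesicles. The blank HA-BCA3-only pellet argues against them, although Gag could alter their release. The psPAX2-only blank says nothing about endogenous BCA3, which has no tag.

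I would attribute the 50 copies to overexpression combined with some enrichment, and keep that figure out of the table. Ordinary particles probably carry far fewer, possibly under one on average. Next I would measure native BCA3 against capsid in psPAX2-only pellets, using targeted mass spectrometry or a calibrated BCA3 antibody, with a mock pellet for background, and enter that value or its detection limit.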